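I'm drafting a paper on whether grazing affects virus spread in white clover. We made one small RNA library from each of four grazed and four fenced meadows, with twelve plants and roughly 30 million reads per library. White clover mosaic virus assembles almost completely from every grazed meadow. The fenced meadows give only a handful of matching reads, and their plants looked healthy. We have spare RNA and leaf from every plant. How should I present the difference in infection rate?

So far you have a difference in viral small RNA yield, and the infection rates could be identical. Each grazed pool holds at least one infected plant. Each fenced pool could hold anything from none to twelve, because plants with little virus or little silencing activity may contribute almost no viral reads. Scaling down the grazed signal cannot predict what an infected fenced plant would give, and healthy leaves don't settle it.

**Prepare.** Reserve the spare RNA plant by plant. Update your database with recent regional virus descriptions, and take as candidates everything you assembled plus anything previously found locally. Align all eight libraries to that set. Tabulate contigs, genome coverage and reads per million (1,000,000 × mapped/total). Provisionally flag entries meeting two of three criteria: a contig, more than 60% coverage, more than 200 reads per million.

**Retest every meadow.** Your conclusion depends mostly on this. Assay all eight pools for each candidate by RT-PCR, flagged or otherwise, with primers checked against your contigs. Run positive and negative controls. Confirm bands by sequencing, as clover can yield products of the same size, and go back to the stored leaf for a fresh extraction if a positive surprises you.

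**Count plants.** Wherever a pool amplifies, assay its twelve members separately. Plot the fraction positive with a binomial interval for each such meadow, and mark any PCR-negative pools. Treat meadows as the replicates when comparing management.

**Examine disagreements.** Many 21–22 nucleotide reads spanning the genome suggest active silencing. A few reads with assorted lengths or a 24-nucleotide peak remain compatible with infection. Long-standing infections might be weakly silenced, but that explanation is unproven, and RT-PCR alone doesn't demonstrate replication.

Should you submit without these assays, say that sequencing did not detect the virus in fenced meadows and that the number infected is unknown. Leave out the rate comparison.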